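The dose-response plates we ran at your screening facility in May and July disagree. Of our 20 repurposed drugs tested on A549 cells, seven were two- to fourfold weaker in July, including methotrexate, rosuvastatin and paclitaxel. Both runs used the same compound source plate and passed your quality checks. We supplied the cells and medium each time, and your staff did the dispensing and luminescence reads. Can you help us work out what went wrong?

Our best bet is a difference in cells or medium, though we need to check our dispensing too.

- Denser seeding or slower growth can weaken all three drugs. Compare passage, counts and mycoplasma results, then standardize seeding from a fresh thaw.
- A different serum lot or medium changes folate, thymidine and lipids, affecting methotrexate and statins. Match May's if possible.
- The source plate may have absorbed water, precipitated or degraded, which fresh stocks would fix.

Plate quality checks can miss potency shifts. Send us your culture records, and we'll compare dispensing logs, incubation times and raw vehicle signals. Then let's test those three drugs from old and fresh stocks, at two densities, in both media if available. If nothing separates them, repeat the seven before pooling runs.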